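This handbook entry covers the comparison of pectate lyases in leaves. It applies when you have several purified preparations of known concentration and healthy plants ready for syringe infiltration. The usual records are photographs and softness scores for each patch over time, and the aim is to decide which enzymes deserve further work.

A patch softens as the enzyme cuts pectate between cells, at a rate that depends strongly on the infiltrated solution's pH. Optima can differ by several units, so a single buffer favors whichever candidates it happens to suit.

1. Determine each optimum first, because everything else depends on it. Monitor polygalacturonate cleavage with calcium at 235 nm between pH 3.8 and 10. Absorbance change per minute ÷ (4.6 × path length in centimeters) gives µmol/mL/min.
2. Dialyze each preparation at its optimum, stability permitting, so that it can show its ability. Omit phosphate, which removes calcium from solution.
3. Recheck activity, and use one concentration between 0.3 and 0.5 mg/mL with identical calcium, so that doses are comparable.
4. Place the matching dialysate beside every sample, since buffers can cause injury. Add inactivated enzyme to confirm that damage needs catalysis.
5. Inspect after five hours and daily for up to a week, distinguishing softening from dry necrosis, which is not maceration.
6. State the pH with each rank. Direct evidence for this practice is narrow, so also run a common buffer to gauge its effect.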